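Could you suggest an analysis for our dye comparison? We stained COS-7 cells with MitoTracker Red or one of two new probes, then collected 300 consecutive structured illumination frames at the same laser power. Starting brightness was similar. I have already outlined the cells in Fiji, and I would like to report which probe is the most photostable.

A quick ranking from those outlines could reward leakage, because dye released by light-damaged mitochondria can keep shining in the endoplasmic reticulum. Instead, generate a new Otsu mitochondrial mask for each frame, checking that it excludes reticulum and keeps dim tubules. Measure its mean on averaged raw images, subtract background and divide by the first frame's corrected value. Display this beside the whole-cell curve, and judge the probes by frames to 20% mitochondrial loss and final retention. Report cytoplasmic signal outside the mask and mitochondrial widening as separate outcomes.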